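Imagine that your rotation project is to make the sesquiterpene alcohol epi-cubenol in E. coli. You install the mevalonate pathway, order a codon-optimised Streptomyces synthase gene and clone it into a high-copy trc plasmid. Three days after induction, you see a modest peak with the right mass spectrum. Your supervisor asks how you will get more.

You will be tempted to push the upstream pathway harder. But your synthase may still be scarce, and farnesyl diphosphate that goes unused inhibits mevalonate kinase. So strengthen the last step first. Give the synthase a T7 promoter, use a DE3 strain to supply the polymerase, and hold the pathway at moderate expression, say lacUV5 on p15A. You might triple your titre, or you might gain just a fifth. We know this for only a few enzymes, so grow an otherwise identical trc strain alongside.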